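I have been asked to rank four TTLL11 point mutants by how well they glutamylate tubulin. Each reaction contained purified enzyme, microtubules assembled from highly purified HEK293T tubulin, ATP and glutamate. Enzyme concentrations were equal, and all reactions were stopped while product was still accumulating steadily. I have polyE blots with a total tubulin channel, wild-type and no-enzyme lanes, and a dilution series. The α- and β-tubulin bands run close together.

Before drawing boxes, I need to know what could carry glutamate chains at this molecular weight, because polyE recognises them on any protein. In lysates of HEK293T cells expressing TTLL11, an unidentified substrate runs between α and β. It stays modified when mutations weaken microtubule binding, so a wide box flatters those mutants.

These reactions, however, were assembled from purified proteins. The tubulin came from HEK293T cells, but it met the enzyme only after purification. I can treat the signal in this region as tubulin and use one box around both subunits.

I will check against the dilution series that the signals are in the linear range, subtract local background, and divide polyE by total tubulin to get R for each lane. Relative activity is then (R_mutant − R_no-enzyme)/(R_wild-type − R_no-enzyme). The subtraction removes any glutamylation that the tubulin already carried. I will average independent reactions and rank the mutants, showing the spread. The existing blots are adequate for this.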